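Can a sample pass quality control and still be useless? Stem cells frozen in hydrogel may stain as alive the morning after thawing, then secrete poorly and cease growing. Excessively quick cooling probably leaves damage that the early stain cannot see.

A thawed protein can pass too. With a small dose of a soap-like additive, its light scattering holds steady, but centrifugation reveals that most has already aggregated. In both cases, the convenient reading stays reassuring through a real failure.

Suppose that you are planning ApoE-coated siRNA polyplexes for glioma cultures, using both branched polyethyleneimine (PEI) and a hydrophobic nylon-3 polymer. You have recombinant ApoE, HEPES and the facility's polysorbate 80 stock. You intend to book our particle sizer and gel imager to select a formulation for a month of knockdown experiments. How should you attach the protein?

Those bookings would select on convenient readings, which can miss a later breakdown. Particle size is your steady scattering trace, and the ApoE band is your early live stain. Neither shows cell entry, so you could spend the month on an inactive formulation.

The particular trap here is polysorbate precoating, borrowed from solid nanoparticles. On polyplexes it increases ApoE binding and can leave size and charge looking normal, while removing over 90% of the uptake signal.

We recommend surfactant-free coating. Let complexes form for 30 minutes in 10 mM HEPES, pH 7.2, then incubate with 12.5 µg/mL ApoE for an hour. Book the flow cytometer, quench surface signal with trypan blue, and select on uptake and knockdown against uncoated controls. Anticipate a small uptake benefit with PEI and a substantially larger one with the hydrophobic polymer.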